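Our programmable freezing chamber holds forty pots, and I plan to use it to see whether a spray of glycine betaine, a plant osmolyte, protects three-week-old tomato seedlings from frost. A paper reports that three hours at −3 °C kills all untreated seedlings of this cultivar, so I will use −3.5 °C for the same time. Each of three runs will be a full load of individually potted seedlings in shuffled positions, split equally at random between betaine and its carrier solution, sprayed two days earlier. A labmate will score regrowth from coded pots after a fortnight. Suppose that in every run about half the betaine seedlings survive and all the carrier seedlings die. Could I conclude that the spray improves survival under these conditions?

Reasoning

The observation would be regrowth in coded pots after a fortnight, which is long enough to distinguish dead tomato seedlings from those with scorched leaves. Since the scorer does not know the treatments, expectation is unlikely to create the difference. What matters next is whether anything besides betaine could separate the groups.

Freezing chambers have cold spots, and at −3.5 °C some seedlings may supercool while their neighbours freeze. However, treatments are assigned at random and positions are shuffled, so neither effect should favour betaine repeatedly. Wetting the leaves could influence ice formation, but both groups receive the same carrier at the same time. If betaine itself helps seedlings avoid freezing, that would still be an improvement in survival under these conditions.

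Could chance be enough? Each run has twenty seedlings per group. If ten survive and the spray does nothing, the probability that all ten belong to the betaine group is 20/40 multiplied by 19/39 and so on down to 11/31, or about two in ten thousand. The seedlings are individually potted and assigned, and the pattern appears in three separate runs, so one unusual load cannot explain it.

The complete loss of the controls gives me a moment's pause, because the temperature is set beyond one already expected to be lethal. Such a severe challenge could have killed both groups and hidden real protection. In the outcome described, though, half the treated seedlings live, so that has not happened. Zero survival among controls prevents an estimate of how many degrees of tolerance were gained, but the question is only about survival at this exposure. The controls in each load also establish its lethality directly.

Yes, I would conclude with confidence that the spray improves survival of these three-week-old seedlings after three hours at −3.5 °C. Roughly thirty survivors out of sixty against none out of sixty, with random allocation and blind scoring, supports that claim, and the experiment should go ahead as planned.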